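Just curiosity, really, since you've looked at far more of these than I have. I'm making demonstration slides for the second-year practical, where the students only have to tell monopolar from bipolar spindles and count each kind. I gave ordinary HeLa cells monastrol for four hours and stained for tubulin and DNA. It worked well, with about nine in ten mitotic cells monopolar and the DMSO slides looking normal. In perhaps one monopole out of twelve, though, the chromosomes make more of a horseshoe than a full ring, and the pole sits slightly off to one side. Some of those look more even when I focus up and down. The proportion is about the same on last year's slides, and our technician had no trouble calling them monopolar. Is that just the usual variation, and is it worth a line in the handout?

Yes, that's normal variation. The chromosomes form a three-dimensional shell or cup around the pole, so a tilted or slightly lopsided one looks like a horseshoe in a single plane. That's why some even out as you focus, and the matching proportion last year is reassuring.

It's worth a line, since students tend to hesitate over anything unlike the example picture. You could write: "In monopolar spindles, the chromosomes may form a full ring or a horseshoe, and the pole may be off-centre. Focus up and down, and count the cell as monopolar if the microtubules radiate from a single centre."

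A photo of a horseshoe beside a full ring and a bipolar spindle should head off most questions.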